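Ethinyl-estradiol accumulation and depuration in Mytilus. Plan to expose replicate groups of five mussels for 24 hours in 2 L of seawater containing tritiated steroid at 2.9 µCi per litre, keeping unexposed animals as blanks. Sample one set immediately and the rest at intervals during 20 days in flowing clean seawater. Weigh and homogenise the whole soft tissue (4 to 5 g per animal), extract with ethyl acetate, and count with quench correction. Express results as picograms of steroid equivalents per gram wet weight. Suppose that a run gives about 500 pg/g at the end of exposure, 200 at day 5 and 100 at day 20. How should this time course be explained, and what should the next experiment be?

The decline slows markedly: the apparent half-life is about 4 days initially and 15 days thereafter. If reading this as fast and slow pools proved wrong despite clean blanks and good quench correction, the likeliest blind spot would be the identity of the counted tritium.

A labelled impurity that mussels retain, such as estradiol, could create a tail. Assuming roughly 50 Ci/mmol, each vessel contains about 34 ng of steroid. Five mussels totalling 22 g hold about 11 ng initially and 2.2 ng at day 20. The tail therefore represents roughly 6% of the dose, more than the percent or two of impurity expected in sound stock could supply. Tritiated water would wash out quickly.

Ethyl acetate also leaves most polar conjugates behind. That limits the curve to extractable label, but does not explain away its persistent portion. Tissue weight changes are unlikely to be large enough either, since continuing the initial rate would leave only about 13 pg/g at day 20, nearly eightfold below the observation.

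The best explanation is thus real, roughly biphasic depuration, with 60% lost in five days and 20% remaining at day 20. The fast pool is probably free steroid, and the slow pool either a minor esterified fraction or free steroid held in tissue. Esterification cannot be assumed, because the ethinyl group hinders the 17-hydroxyl. Next, repeat the time course with more early samples, separate free and esterified label by heptane and aqueous ethanol partition, and identify it by radio-HPLC before and after saponification, also counting the aqueous phase and residue. Ester storage predicts a rising ester share as total label falls.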